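Rules drawn from typical successes reject atypical ones. Biologists often discard DNA extracts with poor ultraviolet purity readings. Yet root extracts made with an inhibitor-removing kit can fail that test and still amplify fungal DNA, because contaminants that absorb light need not block the reaction.

Fly geneticists often seek mutants by looking for a deletion where a mobile DNA element has jumped out. A line can look normal there yet lack detectable protein, possibly through a small, distant regulatory change. In both fields, good material goes unexamined.

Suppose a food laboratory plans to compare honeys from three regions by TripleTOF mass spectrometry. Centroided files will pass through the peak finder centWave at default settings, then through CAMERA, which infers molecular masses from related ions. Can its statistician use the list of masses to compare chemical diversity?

Again, an entrance test favours obvious cases and will shorten the list. Here it rejects ions lacking three scans at intensity 100. CAMERA needs two ions per compound, so a dilute honey could seem chemically simpler than it is.

On such data, the default prefilter can eliminate most adducts and fragments while the main, protonated ions look reassuringly complete. Unlike the biologists, the analyst needs no new assay, since the rejects remain in the raw files. Set `prefilter = c(0, 0)`, avoid strict peak-shape grouping, and confirm that known honey constituents keep their companion ions before comparing regions.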